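At a glance, I'd have read a malaria parasite glowing with QUMA-1 as full of four-stranded RNA, since that's what the dye marks in human cells. Much of the parasite's signal is actually DNA, however clean the staining. Evidently, selectivity shown in one specimen needn't travel to the next.

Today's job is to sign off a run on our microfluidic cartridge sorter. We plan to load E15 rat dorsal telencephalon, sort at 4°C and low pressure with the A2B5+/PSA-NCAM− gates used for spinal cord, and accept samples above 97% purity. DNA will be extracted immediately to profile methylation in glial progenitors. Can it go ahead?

These gates have travelled too, and may enclose cells that nobody had to exclude originally. The antibodies are my dye, and 97% purity is my clean staining, which says nothing about what is underneath. I could end up describing another lineage's methylation.

In fact, neurons make up about 78% of this fraction, and no instrument reading those two markers can reject them. I'll add seven days on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF, and two passages, to shed the poorly adhering, short-lived neurons. I'll stain for βIII-tubulin before and after, extract only when 300 cells show no positives, and label the DNA as coming from cultured cells.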